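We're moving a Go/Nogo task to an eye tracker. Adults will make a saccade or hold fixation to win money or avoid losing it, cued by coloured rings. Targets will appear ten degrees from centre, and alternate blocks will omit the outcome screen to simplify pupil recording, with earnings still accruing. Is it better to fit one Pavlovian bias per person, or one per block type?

A change made for the recording's sake also stops participants from seeing whether their actions work. Under that uncertainty, they may rely more on the cues' learned value because they feel less effective, or they may hold back generally.

With button presses, omitting feedback can cut responses mainly to loss cues, making bias some 40% larger despite slightly better overall accuracy. That estimate is tentative, and saccades may behave differently. If they follow suit, a single fit would understate bias during your pupil recordings and overstate it elsewhere.

Fit one per block type, include block number, and test the prediction of more bias without outcomes. Plot all four action and valence combinations, looking for fewer saccades to both loss cues. Before attributing any increase to perceived control, compare models that let the general go tendency, the Pavlovian weight, or both differ between block types.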